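Dear colleague,

Quantitative PCR is meant to tell immunologists which cells express a gene. Yet in one mouse line, it finds a supposedly restricted transgene in several kinds of thymus cell. It may exaggerate where the protein is made, possibly because RNA from the opposite, noncoding strand gives the same product.

Calipers likewise flatter a small tumor in a mouse's cheek. Their jaws enclose muscle too, and can report a respectable volume where hardly any tumor exists. Repeating the reading repeats the error. Both measurements admit more than their labels promise, which brings me to your project.

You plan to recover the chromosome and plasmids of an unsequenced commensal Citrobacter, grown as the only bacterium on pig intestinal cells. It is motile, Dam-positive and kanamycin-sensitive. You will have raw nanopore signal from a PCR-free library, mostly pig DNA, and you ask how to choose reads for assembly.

The tempting choice is everything that fails to match pig. That criterion is your caliper, and pig repeats and poor reads are the muscle it may enclose. Against a human background, such a pool overstates bacterial depth, tangles contigs and turns repeats into plasmids. I suspect the same here, though this is untested with pig cells and newer pores may lessen it.

So don't accept a read as bacterial just because it is unaligned. Require Dam methylation as well, which pigs lack and which you can detect without a Citrobacter reference. Basecall for 6-methyladenine, retaining the MM and ML tags. Begin with reads having three or more confidently called Dam sites, at least half methylated, and check that almost no pig reads qualify. Assemble those alongside the whole remainder, and see whether selection simplifies the graph and removes circles matching pig repeats.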